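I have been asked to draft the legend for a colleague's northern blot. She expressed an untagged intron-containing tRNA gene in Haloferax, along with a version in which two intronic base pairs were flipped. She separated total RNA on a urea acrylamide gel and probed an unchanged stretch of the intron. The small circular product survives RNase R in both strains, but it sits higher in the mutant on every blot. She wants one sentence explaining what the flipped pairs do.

The flipped pairs add no nucleotides, and they end up inside a closed circle. Such a molecule can hold structure in urea, so changing its sequence could change its mobility at exactly the same length. Detecting it with a probe makes no difference, because the separation happened before transfer. RNase R resistance supports circularity but cannot locate the cuts.

The easy sentence would say that the mutation displaces cleavage, and I have no evidence for that. My draft will read, "The mutant intron circle migrates more slowly, and the cause has not been determined."

To go further, I need cDNA from both strains, PCR with primers pointing away from each other within the intron, and sequences from several clones apiece. I will compare each junction with its own gene, looking for exon bases gained or intron bases lost. Only such a difference would justify mentioning altered cleavage. If the junctions are identical, I will say that we detected no splice site change and propose folding or base modification. Those would be my best guesses, but the blot proves neither.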